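Thin, dark larvae that have stopped feeding can appear in a nematode culture when its ration of heat-killed bacteria is merely halved. Live bacteria can be diluted much further before development stalls. Heat probably destroys some nutrient, so that a moderate-looking cut crosses a threshold.

An equally innocent economy affects Corynebacterium in oxygen-limited fermentors. Without urea, a strain lacking lactate dehydrogenase grows poorly and seems crippled by its mutation. With urea it grows well, possibly because it gains nitrogen or carbon dioxide. In both systems, a reduction presumed harmless ends up governing performance.

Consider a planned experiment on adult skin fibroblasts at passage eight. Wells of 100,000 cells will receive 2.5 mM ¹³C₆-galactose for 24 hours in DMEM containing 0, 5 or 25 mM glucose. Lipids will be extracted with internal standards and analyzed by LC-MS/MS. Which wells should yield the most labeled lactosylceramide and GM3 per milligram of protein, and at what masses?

The series varies nourishment along with the tracer's share of the sugar. That share is 100%, 33% and 9%, which seems to favor the first wells. But labeled product also depends on how much is made, and poorly supplied cells make less.

The glucose-free wells resemble the fermentor without urea, and the 5 mM wells resemble the halved ration. Fibroblasts burn galactose poorly and use glucose for energy, ceramide and sialic acid, so both conditions probably restrain synthesis and understate the cells' capacity. Which effect wins cannot be deduced. It is a reported observation, with no size attached, that both label much less than high glucose does.

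Expect the most product at 25 mM, and do not dilute the other extracts in anticipation of strong peaks. Expect also that over 70% of each labeled lipid in those wells will be M+12, because labeled UDP-galactose is epimerized to UDP-glucose. For routine work, use 25 mM glucose with 2.5 mM tracer, omit any starvation step, and add the M+6 and M+12 signals together.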